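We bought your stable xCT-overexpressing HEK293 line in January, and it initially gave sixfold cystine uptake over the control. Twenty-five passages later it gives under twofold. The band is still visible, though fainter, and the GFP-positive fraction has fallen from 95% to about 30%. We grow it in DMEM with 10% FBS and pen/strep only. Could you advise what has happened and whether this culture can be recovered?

Your culture has most likely been overtaken by cells that have lost or silenced the construct. Pen/strep does not select for it, so low expressers can gain ground over 25 passages. The fall to 30% GFP-positive cells accounts for the fainter band and most of the lost uptake.

Recovery is usually possible, and we suggest these options in order:

- Thaw an early-passage vial if you have one, as this is quickest and most reliable. Add the selection antibiotic at the datasheet's maintenance concentration after 24 to 48 hours.
- Otherwise, freeze a backup and reselect your current culture at the full selection concentration for one to two weeks. Expect substantial death, and treat parental HEK293 cells alongside to confirm that the drug works.
- If GFP-negative cells survive, they have probably retained resistance while silencing expression. Sort the GFP-positive cells, or isolate clones by limiting dilution.

Before resuming experiments, confirm that GFP is above about 90%, uptake is near sixfold and a mycoplasma test is negative. Then bank several vials, maintain selection and return to a fresh vial every 10 to 15 passages. Feed regularly, because glucose depletion preferentially kills cells with high xCT. Recent experiments may have underestimated xCT effects, so repeat any important ones.

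If uptake does not recover, please send us your lot number and GFP data so that we can discuss a fresh vial.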